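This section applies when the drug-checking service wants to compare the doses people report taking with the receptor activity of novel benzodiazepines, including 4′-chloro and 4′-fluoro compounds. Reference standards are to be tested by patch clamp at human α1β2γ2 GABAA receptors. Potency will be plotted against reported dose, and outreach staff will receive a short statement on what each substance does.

1. Withhold the word "inactive" when a curve is flat. Some 4′-halogenated benzodiazepines give such curves at this receptor and still inhibit it when flumazenil is present.

2. Test those substances at 0.96–3000 nM, alone and alongside 3000 nM flumazenil, in at least four independent experiments. This is the essential step, since the activity appears as a current below the GABA-plus-flumazenil baseline.

3. Pre-apply each concentration before adding GABA near EC10, so that it has time to work. Keep flumazenil in both applications of its arm, use matched vehicles, and show that it blocks diazepam.

4. Verify a decrease by adding flumazenil and then compound to the same GABA-tested cells, with time-matched flumazenil controls for rundown. A current clearly under both preceding readings rules out simple reversal of a flumazenil effect.

5. Keep these substances off the plot of potentiation EC50 against dose, because a flat curve supplies no EC50. Neither curve establishes a safe dose.

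6. Tell outreach staff "inhibits receptor currents in the presence of flumazenil" for a verified decrease, and "no modulation detected in these tests" when both curves are flat.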